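A bright fluorescent marker makes week-old cultured neurons look ready for recording. Yet knocking down their DPP6 protein changes resting electrical conductance much more at 14–18 days, probably because the cells have matured. Earlier, a working knockdown can seem useless, even beside same-age controls. In general, good controls cannot reveal a difference that has yet to develop.

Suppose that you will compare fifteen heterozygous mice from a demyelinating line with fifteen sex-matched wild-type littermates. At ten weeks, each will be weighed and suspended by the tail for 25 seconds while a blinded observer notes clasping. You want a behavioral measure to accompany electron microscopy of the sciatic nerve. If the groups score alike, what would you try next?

Notice that a subtle case gets a single early reading, which cannot separate a delayed effect from a missing one.

| Part | Neurons | Mice |
|---|---|---|
| Real defect | Reduced DPP6 | Abnormal myelin |
| Early reading | About a week | 25 seconds |
| False reassurance | Same-age controls | Matched littermates |
| Wrong conclusion | Inactive knockdown | No motor phenotype |
| What to extend | Days in culture | Minutes of suspension |

The last row matters, because the cases share no known mechanism, and you need not start by ageing the mice.

A mildly neuropathic mouse can look normal for a minute or two before its hindlimbs drift together, whereas most wild types stay spread for six minutes. Fatigue might be responsible, so don't substitute short trials with rests. With ethical approval, film one continuous six-minute suspension, stopping for distress. Measure the hindlimb angle at 1–2 and 4–5 minutes, and base the main genotype comparison on the second window.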